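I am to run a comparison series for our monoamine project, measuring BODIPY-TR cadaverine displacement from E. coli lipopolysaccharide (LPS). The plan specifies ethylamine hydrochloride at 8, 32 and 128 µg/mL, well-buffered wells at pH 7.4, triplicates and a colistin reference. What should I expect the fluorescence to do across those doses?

A singly charged amine at generous doses makes me pause. Molecules that gather into clusters can give smaller responses at larger concentrations. Long-tailed monoamines can do so here from about twice their minimum inhibitory concentration, probably by building mixed micelles with LPS that quench the released probe. A low reading then hides real binding.

But building those micelles takes a substantial hydrophobic portion. Ethylamine has only two carbons, and its salt is freely soluble and is no surfactant. It has nothing with which to drive that assembly.

I expect little displacement, with a flat or gently rising curve. I'll run the three doses as specified, scale them to colistin, and take a small response to mean weak competition for LPS.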